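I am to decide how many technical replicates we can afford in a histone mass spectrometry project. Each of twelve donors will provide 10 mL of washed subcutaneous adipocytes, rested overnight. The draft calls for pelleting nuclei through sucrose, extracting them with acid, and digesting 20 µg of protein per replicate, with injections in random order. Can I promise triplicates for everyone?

Triplicates take 60 µg from even the poorest sample, so I need to look at where material could go. We would be purifying twice in succession from a supply we cannot replenish. Each separation takes its share, and the first is only worthwhile if it removes something the second cannot.

Here the first is nuclear isolation. Yet oil floats off after acidification anyway, most nonbasic proteins precipitate, and cells that are over 95% fat probably have little cytoplasmic protein to begin with. Going through nuclei can leave just a third to a half as much protein, although the evidence is narrow and the reason unknown. I could end up cutting replicates and blaming the donors.

I'll drop the nuclear step and homogenize the drained cells directly in 0.33 M sulfuric acid, trying one packed-cell volume and five Dounce strokes. After 10 minutes at 250 × g, I'll remove the oil, rotate pellet and aqueous layer together for 2 hours at 4°C, clear at 100,000 × g for an hour, and precipitate with 25% trichloroacetic acid. That should give 80–140 µg, roughly 60–70% histone, and I'll budget triplicates on that basis.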